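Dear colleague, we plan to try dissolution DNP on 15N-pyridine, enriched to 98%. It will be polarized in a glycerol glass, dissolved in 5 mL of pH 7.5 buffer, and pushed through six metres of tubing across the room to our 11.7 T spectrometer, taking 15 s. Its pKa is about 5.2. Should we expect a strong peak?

The scarcity of 15N is the usual concern, and your enrichment disposes of it.

I am less comfortable with a proton-accepting site travelling through weak fields. A pKa tells you how much of a compound is protonated, but a rare form that every molecule briefly visits can still govern how fast spin order disappears.

Such exchange is the suspected reason why ring-15N nicotinamide can lose virtually all its polarization in neutral transfer. Pyridine has a similarly exposed nitrogen, so your peak may be far weaker than you hope, making it seem a poor polarizer. That is only a suspicion, and even for nicotinamide, laboratories disagree.

For nicotinamide, ordinary water at pH 12–13, some nine units above its pKa, can preserve the signal with no protective additive or transfer magnet. D2O is no rescue at neutrality and can reduce T1 and polarization in base. Pyridine needs its own series. Dissolve matched samples in ordinary water to final pH values of 7.5, 9, 11 and 13, keep the transfer time fixed, and divide each first signal by its solid-state signal. Choose the pH at which most survives.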